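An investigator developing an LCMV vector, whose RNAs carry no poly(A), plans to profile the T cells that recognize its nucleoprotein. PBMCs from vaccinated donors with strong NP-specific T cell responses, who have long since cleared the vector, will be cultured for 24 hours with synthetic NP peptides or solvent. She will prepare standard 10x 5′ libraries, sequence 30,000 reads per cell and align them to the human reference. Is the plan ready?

A host-only analysis can overlook foreign molecules that are assumed to escape capture, since a primer may copy more than it was meant to. In cultures exposed to the vector itself, oligo-dT recovers LCMV RNA from roughly a third of monocytes after a day, and omitting the vector genes from the reference throws that information away.

For this to happen, there must be vector RNA in the sample. These cultures receive only chemically synthesized peptides, which supply no RNA to capture, and so the reference omits nothing relevant. The investigator should use the kit unchanged, align to the ordinary human reference, and compare stimulated with solvent-treated cells within each donor.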